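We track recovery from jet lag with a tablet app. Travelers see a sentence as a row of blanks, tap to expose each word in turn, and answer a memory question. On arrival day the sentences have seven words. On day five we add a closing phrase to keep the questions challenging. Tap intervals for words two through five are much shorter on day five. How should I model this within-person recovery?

Your day-five sentences are longer than your arrival-day sentences. With a masked display like yours, that alone might trim early-word times by 20–25%, even with tougher recall. Using travelers as their own controls cannot remove it, because everyone's sentences grew on the same day.

Run further travelers with one length on both days and counterbalanced items, alongside nontravelers to gauge practice. Fit log(RT) ~ day * group + (1 + day | participant) + (1 | item), and read recovery from the interaction. The length effect's size within individuals is uncertain, so measure it, if needed, by randomizing day-five length.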